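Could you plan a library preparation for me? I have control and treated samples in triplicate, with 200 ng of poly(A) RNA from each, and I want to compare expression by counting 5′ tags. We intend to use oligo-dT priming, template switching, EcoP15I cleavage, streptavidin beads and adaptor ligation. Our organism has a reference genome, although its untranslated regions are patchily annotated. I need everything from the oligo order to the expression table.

The key decision is to order **5′ biotin-TEG on both the oligo-dT primer and the template-switching oligo (TSO)**.

Labeling only the TSO seems right for capturing 5′ ends, but an unmodified primer can produce byproducts containing its own sequence. Reverse transcriptase may copy to the primer's free end and switch onto the TSO, creating something that purifies like a real tag. A bulky end group would hinder this. That explanation is untested, and the evidence for suppression is limited and qualitative.

Poly(A)-end fragments will now bind the beads too, but without the TSO handle they should not amplify exponentially. Do not rely on this if the oligos share a handle or the beads are your only selection for 5′ ends.

1. Design the primer with 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. Design the TSO with 5′ biotin-TEG, a unique handle and an EcoP15I site.
2. Reverse-transcribe at least 100 ng of poly(A) RNA with about 1.2 µM of each oligo, then hydrolyze the RNA.
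3. Run about three PCR cycles to make double-stranded cDNA, with biotin-TEG on both primers.
4. Digest with EcoP15I, capture on streptavidin and ligate an adaptor with a degenerate two-base 5′ overhang.
5. Amplify from the adaptor and TSO handle for about twelve cycles. Gel-purify the band matching both adaptors plus roughly 25 bases.
6. Sequence from the ligated adaptor so that reads start with varied bases.
7. In a pilot, measure the fraction of unfiltered reads containing the reverse-transcription primer in either orientation. If you change the enzyme or design, compare modified and plain primers on the same RNA.
8. Map the tags, and extend genes to cover observed peaks without overlapping same-strand neighbors.
9. Calculate expression as 1,000,000 × gene tags ÷ all mapped tags, without length correction.
10. Validate by qRT-PCR. Trust fold changes over absolute abundance, and remember that internal EcoP15I sites can distort nearby counts about threefold.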